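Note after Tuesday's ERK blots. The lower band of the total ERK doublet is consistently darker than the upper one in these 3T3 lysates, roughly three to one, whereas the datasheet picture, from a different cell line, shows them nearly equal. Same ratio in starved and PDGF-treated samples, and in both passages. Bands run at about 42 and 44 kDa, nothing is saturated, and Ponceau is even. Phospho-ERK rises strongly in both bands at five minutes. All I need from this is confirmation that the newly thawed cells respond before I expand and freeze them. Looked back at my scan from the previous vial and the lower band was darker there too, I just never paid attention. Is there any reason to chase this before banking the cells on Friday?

No, there is nothing to chase. The lower band is ERK2 (42 kDa), which is normally more abundant than ERK1 (44 kDa) in 3T3 cells. The apparent ratio depends on the cell line and antibody, so I have no reason to expect a match to the datasheet. My previous vial looked the same, and the strong phospho-ERK rise at five minutes confirms that these cells respond.

I'll expand them, keep them subconfluent and freeze on Friday as planned, with the routine mycoplasma test for a new bank. Tuesday's scan can go in the freezing record with the passage number, PDGF dose and a note that three to one is normal for these cells, ready for comparison at the next thaw.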